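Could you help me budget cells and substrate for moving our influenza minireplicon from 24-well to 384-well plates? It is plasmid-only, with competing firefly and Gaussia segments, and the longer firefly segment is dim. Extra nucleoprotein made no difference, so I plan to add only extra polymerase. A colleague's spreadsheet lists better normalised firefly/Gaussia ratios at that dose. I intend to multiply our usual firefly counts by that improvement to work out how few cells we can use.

Hold the budget until you have raw counts. Extra polymerase without nucleoprotein (NP) can improve the normalised ratio while making firefly dimmer, so your calculation could point in the wrong direction. NP that was sufficient at your usual dose may also be insufficient once polymerase rises.

Run a replicated pilot with the usual mix, more NP, more polymerase, and both raised proportionally, all at equal total DNA. Give each mix firefly only, Gaussia only and the pair.

For competition, divide the paired firefly/Gaussia ratio by the ratio from that mix's single-reporter wells. This value can climb simply because firefly on its own has dropped. For brightness, divide raw firefly in paired wells by the same reading with the usual mix. Only that second number belongs in your budget.

Expect the combined increase to be your best prospect, but the evidence comes from one system, so let your pilot supply the size of any gain. Confirm in 384-well plates that firefly stays well above background, then order for the cell number that achieves this.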